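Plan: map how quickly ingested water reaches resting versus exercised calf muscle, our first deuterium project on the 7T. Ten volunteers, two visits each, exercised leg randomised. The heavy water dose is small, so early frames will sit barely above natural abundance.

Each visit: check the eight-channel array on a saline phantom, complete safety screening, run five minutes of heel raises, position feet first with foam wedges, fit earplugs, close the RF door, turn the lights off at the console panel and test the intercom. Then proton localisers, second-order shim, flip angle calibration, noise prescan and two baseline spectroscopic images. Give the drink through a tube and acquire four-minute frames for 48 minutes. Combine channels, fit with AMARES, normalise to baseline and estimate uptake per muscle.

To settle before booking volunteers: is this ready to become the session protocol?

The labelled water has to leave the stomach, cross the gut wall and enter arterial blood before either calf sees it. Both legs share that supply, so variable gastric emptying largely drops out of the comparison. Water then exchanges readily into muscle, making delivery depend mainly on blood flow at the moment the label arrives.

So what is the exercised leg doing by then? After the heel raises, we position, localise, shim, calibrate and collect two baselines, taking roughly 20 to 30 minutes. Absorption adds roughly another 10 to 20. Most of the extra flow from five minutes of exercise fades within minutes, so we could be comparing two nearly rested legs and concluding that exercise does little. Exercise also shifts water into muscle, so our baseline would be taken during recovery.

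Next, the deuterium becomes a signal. It appears near 46 MHz, a frequency we have never used here, and the early rise will barely clear natural abundance. What is still powered inside the room? Switching off at the console assumes that dark lamps mean a dead circuit. That feels safe because we can see them go out and proton images look clean. But a panel may only command the lamps off, leaving their drivers and power supplies energised. The RF door cannot exclude a source inside the shield, and images at 300 MHz say little about 46 MHz. Any such noise could persist with lights on or off and blur our earliest frames. For illustration, 20% more noise would take 44% more averaging to recover. Evidence on how often rooms do this is thin, so we should measure ours.

I would make two changes before booking. First, have facilities identify the lighting breaker and confirm that oxygen monitoring, ventilation, intercom and emergency lighting stay available. With the phantom loaded and door closed, record deuterium noise without transmitting, at fixed gain and bandwidth, cycling three times through lights on, panel off and breaker off. Unless the panel proves equally quiet, keep the breaker off for every prescan and acquisition. Second, move the five minutes of exercise to an in-bore pedal after the baselines and drink, so that flow is raised as the label arrives.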